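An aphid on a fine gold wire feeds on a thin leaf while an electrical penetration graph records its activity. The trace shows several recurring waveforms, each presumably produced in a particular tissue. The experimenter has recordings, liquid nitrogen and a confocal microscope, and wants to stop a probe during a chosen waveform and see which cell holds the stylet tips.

Most people would first pour nitrogen straight onto the aphid, since that should freeze it fastest. Consider, though, how the observation comes about. The trace supplies a time, and only the embedded stylets supply a place. They are attached to a tiny body, which a stream tends to sweep away, pulling them out before they freeze in position.

The cold must therefore arrive without the push. A thin leaf conducts heat but blocks flow, so it belongs between the stream and the insect.

Mount the leaf and wire contact on one rotatable holder. Let the aphid grip the upturned underside, then turn it to hang below. At the chosen waveform, pour onto the upper face while recording, and check that the signal lasted until freezing. Cover immediately with powdered dry ice, then sever the leaf into 95% ethanol at −78.5 °C.

Stylets stay in only a third to a half of attempts, so N samples require at least 2N to 3N freezes, plus spares for dissection. The benefit of shielding rests on experience and is unmeasured, so check your retention in a pilot.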